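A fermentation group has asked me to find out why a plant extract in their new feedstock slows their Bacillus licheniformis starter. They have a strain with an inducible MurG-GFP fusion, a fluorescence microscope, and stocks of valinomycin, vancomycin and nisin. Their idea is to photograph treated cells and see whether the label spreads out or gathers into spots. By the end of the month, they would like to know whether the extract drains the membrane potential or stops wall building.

Spreading versus gathering won't separate those answers. In Bacillus subtilis, MurG apparently binds without needing the potential and follows fluid membrane domains. Valinomycin clusters those domains, probably by clustering MreB, so MurG forms large foci. Lipid II binders produce large foci too. I need to read the rest of the cell.

With valinomycin, small foci survive beside the large ones, although they dwindle with time. With vancomycin, they vanish. With nisin, MurG also moves into the cytosol. These qualitative patterns rest on one drug per class in another species, so I must first check them in this starter.

1. I will grow cells in rich medium at 30°C and titrate the extract and each reference to cut exponential growth by 50–70% without lysis. Valinomycin needs high potassium, so I will start near 10 µg/mL with 300 mM KCl and include a matching medium control.
2. I will treat at an OD600 near 0.3, since the native pattern depends on growth phase, and confirm that untreated cells have many small foci. I will image at 10 and 30 minutes, discarding cells that have lost phase density.
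3. I will give every cell separate scores for large foci, small foci and cytosolic signal. The fluid-domain dye DiIC12 should show similar clustering.
4. I will test depolarization with both DiSC3(5) and GFP-MinD. The extract could interfere with the dye, and MinD responds to some compounds that don't depolarize.
5. I will overlay two GFP-MreB images taken 30 seconds apart. Complete overlap indicates arrested wall synthesis, whereas movement should continue under valinomycin. Only unclustered, membrane-bound MreB counts, because membrane-active compounds can create static clusters.

That means requesting two more reporter strains. The MurG images will suggest an answer, but my conclusion will rest on the more specific assays in steps 4 and 5.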